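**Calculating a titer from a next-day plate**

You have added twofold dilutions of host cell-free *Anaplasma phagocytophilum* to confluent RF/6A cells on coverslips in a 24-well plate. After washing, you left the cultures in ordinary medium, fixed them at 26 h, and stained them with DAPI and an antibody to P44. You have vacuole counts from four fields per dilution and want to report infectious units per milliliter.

**Problem.** These counts will underestimate the titer, probably by around fourfold.

**Cause.** A vacuole stands for one infectious unit only until it empties. In RF/6A cells, vacuoles start expelling bacteria at about 18 h. By 26 h, many primary vacuoles have been lost and their progeny have seeded small secondary ones. Release is asynchronous, so multiplying by four will not give a reliable answer.

**Remedy.** Repeat the assay and stop release with chloramphenicol, which inhibits the bacterial protein synthesis that exocytosis requires.

1. Prepare duplicate twofold dilution series and put them on confluent cells immediately. Free bacteria lose about half their infectivity in an hour at 37°C.
2. Centrifuge at 1,000 × g for 3 min and incubate for 1 h.
3. Wash twice with warm buffer, add antibiotic-free medium, and return the plate to 37°C with 5% CO₂.
4. **At 16 h after inoculation, bring every well to 105 µM chloramphenicol (34 µg/ml). Leave it on until fixation.** This step matters most, because the vacuoles are now countable but have not begun to empty.
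5. Fix at 24 to 26 h in ice-cold methanol for 10 min.
6. Count vacuoles positive for both DAPI and P44. Average four fields per dilution, using wells with fewer than 50 vacuoles per 40× field.

Infectious units/ml = mean vacuoles per field × (well area ÷ field area) × fold dilution ÷ inoculum volume in ml.

**Verification.** Counts should halve with each dilution. In parallel paraformaldehyde-fixed wells, vimentin should outline full, perinuclear vacuoles that lack the late marker APH_0032. Empty, marker-positive vacuoles at the cell surface or clusters of single-bacterium vacuoles suggest a late or failed block.

**Scope.** The schedule rests on one strain in RF/6A cells. Otherwise, find when release starts by transferring hourly supernatants to fresh cells, and add the drug about two hours earlier.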